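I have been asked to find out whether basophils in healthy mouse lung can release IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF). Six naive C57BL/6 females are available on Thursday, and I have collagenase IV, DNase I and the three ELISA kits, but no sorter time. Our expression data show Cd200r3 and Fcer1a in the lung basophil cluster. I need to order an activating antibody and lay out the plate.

The antibody matters most. The Cd200r3 signal tempts me toward anti-CD200R3 (Ba13), but a transcript does not guarantee a response. In lung digests, Ba13 at 1 µg/mL can leave all three cytokines at baseline, for unknown reasons, and I would wrongly call the cells inactive. I will order anti-FcεRIα (MAR-1), which works on naive lung without enrichment, IL-3 priming or IgE loading.

I will plate one million digested cells per well in 200 µL of DMEM with serum, adding MAR-1 at 1 µg/mL, matched isotype or nothing. Supernatants come off at 3 hours. Waiting until Friday would raise the background and miss LIF, which is no longer elevated at 24 hours. IL-4 above isotype will tell me that activation worked.

Laboratories have had mixed results, so I should check this in our hands with a few Ba13 wells beside MAR-1. I also cannot credit basophils firmly without depleting or purifying them, since neutrophils express OSM transcripts and MAR-1 binds some Fcγ receptors.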